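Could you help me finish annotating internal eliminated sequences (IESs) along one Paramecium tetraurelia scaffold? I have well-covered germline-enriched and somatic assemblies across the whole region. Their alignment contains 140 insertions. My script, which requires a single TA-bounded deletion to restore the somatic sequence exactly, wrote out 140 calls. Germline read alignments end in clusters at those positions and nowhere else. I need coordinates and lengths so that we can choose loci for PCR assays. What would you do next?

I would use the calls as they are. A script like yours loses elements when two IESs sit so close that the aligner joins them across the retained spacer. That leaves a rejected insertion, or a cluster of read ends without a call. Every one of your insertions passed and every cluster is accounted for, so there is nothing to test as a pair.

1. Export the somatic and germline coordinates, using one consistent convention where gap placements are equivalent.
2. Report each length with one TA included, since the other stays in the somatic chromosome.
3. Compare the table with any IESs already cloned from this region.
4. Place primers in unique retained sequence on either side of each chosen IES, with no other IES between them. The germline and somatic products should differ by the listed length.

Describe the result as the precisely excised, TA-bounded IESs of this scaffold. As usual, the comparison does not address imprecise elimination or elements nested inside others.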